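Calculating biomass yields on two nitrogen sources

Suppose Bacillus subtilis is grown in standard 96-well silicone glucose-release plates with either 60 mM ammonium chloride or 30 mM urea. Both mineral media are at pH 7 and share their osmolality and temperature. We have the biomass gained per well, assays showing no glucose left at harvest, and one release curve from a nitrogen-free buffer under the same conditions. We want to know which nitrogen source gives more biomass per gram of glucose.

Yield is Y = ΔX / m, where ΔX is biomass gained and m is glucose delivered and consumed.

Wetting the matrix produces a burst, m0. Osmotic water uptake then sustains a nearly constant rate, dm/dt = v. Integration gives m = v × t + m0.

One shared curve would require equal v in both media. However, ammonium above about 20 mM roughly halves this matrix's apparent rate, whereas urea leaves it unchanged. The buffer curve thus makes the ammonium culture's denominator about twice too large, and its yield about half the proper value.

Each medium j therefore needs its own parameters:

Y_j = ΔX_j / (v_j × t + m0_j).

Obtain them by incubating each complete medium without cells, assaying three separate wells per time point and correcting evaporation by weight. Fit and use only the linear region, which ends near 13 mg in ammonium medium.

These yields refer to measurable glucose. Ammonia may convert some sugar into products that assays miss, and their value as food is unestablished, so interpret any remaining yield difference cautiously.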